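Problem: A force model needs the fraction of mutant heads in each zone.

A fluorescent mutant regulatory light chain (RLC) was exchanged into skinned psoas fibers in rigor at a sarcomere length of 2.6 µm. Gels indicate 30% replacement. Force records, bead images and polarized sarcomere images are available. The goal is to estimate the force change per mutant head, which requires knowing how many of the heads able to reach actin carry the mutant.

Likely difficulty: Entering 30% everywhere probably overcounts mutant heads in overlap and understates their individual effect. Rigor exchange favors sites outside overlap, which at this length means much of the P-zone. Accessibility seems to count for more than the loosening of RLC on strained heads.

Remedy:

1. Place the overlap boundary at half the exchange sarcomere length minus the thin-filament length, about 0.2 µm from the M-line.

2. Fit total intensity with separate P-, C- and D-zone densities, blurred by the bead profile. Allow initially for 10% nonspecific binding.

3. Convert each density ρ to a replacement fraction using f = 0.30 × ρ / ρmean, where ρmean is the average density weighted by each zone's number of heads.

4. Give the model the fractions for heads that overlap actin during the force measurement.

5. Take any conformational inputs from intensity-normalized orientation, because brightness mainly reports uptake.

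Verification: This bias has not appeared consistently across laboratories. Blur also dims filament tips, so compare against a blurred uniform model before adopting the correction.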